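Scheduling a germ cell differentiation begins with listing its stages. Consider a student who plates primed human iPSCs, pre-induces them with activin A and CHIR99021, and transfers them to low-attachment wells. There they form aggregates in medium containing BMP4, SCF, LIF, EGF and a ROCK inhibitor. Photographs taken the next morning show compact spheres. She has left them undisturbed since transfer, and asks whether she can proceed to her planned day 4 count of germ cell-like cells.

She can proceed as planned. An overnight wait matters in attached cultures that rely on a Geltrex overlay without added BMP4. Those need matrix about two hours after seeding, with ROCK inhibitor retained until 24 hours, or germ cell-like cells may fail to appear.

Her aggregates receive BMP4 directly, so that deadline does not apply and no overlay is needed. She should follow her usual protocol, co-stain for TFAP2C, SOX17 and NANOG on day 4, and divide the number of triple-positive cells by the total number counted.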